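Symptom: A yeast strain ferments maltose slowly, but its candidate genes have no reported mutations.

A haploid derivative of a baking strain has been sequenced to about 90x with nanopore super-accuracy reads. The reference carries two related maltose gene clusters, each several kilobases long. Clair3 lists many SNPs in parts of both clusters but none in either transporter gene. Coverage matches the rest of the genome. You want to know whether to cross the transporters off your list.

Keep both transporters on the list for now. When long, similar regions also carry many differences from the reference, reads from one can align to the other. Real alleles become diluted, and a haploid caller may output nothing. Exchange in both directions preserves coverage, and neighbouring SNPs can still be called correctly.

1. Locate all copies. Run `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, then `show-coords -rTH -I 60 self.delta`. Remove matches of a region to itself and merge the remaining intervals.
2. Count variants in 100 bp windows, flagging repeats that exceed the genomic background. Include uncalled differences visible in the pileup, because missed calls make a region look quieter than it is.
3. Examine base counts along every copy. An unchanged gene should show almost uniform reference support. Mixtures well above the noise in single-copy genes suggest misplaced reads, particularly if one base matches the other cluster.
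4. Repeat the calling with Medaka, choosing the model for your basecaller. It may recover the missing variants, although evidence for its advantage is slight and comes from bacteria. Test its calls in the next step. Most other callers can share Clair3's blind spot, so their agreement settles little.
5. Separate the copies, which is the decisive step. Select reads extending well into unique sequence, ideally on both sides, or use a de novo assembly spanning each cluster. Count the qualifying reads, since maltose clusters lie near repetitive chromosome ends and even long reads may lack an anchor. Confirm that the mixtures vanish, then compare each consensus with the reference. If they remain, investigate extra copies or a mixed culture.
6. Declare a transporter unchanged only when its own reads support that conclusion. Otherwise record that no variants were called and its sequence remains unresolved.

Most repeats are called correctly, so investigate suspect loci individually and leave the others unmasked.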